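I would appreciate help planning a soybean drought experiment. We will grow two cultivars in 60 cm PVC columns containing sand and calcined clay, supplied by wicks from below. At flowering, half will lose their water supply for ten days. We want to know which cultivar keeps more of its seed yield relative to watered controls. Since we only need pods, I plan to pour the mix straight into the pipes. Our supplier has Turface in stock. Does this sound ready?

Make two changes, starting with a polyethylene sleeve in every column. For reasons that elude us, soybean in this system is stunted and shallow-rooted in bare PVC, whereas lined plants remain healthy and produce seed. Your watered controls could therefore be impaired, making relative yield a misleading measure of drought tolerance. Install the tubing in the empty pipe, and leave the base open to the water supply.

Next, replace the Turface. Despite good wicking, plants in that mix develop brown, dead patches on their leaves and often fail to survive to maturity. Blend three volumes of granitic sand with two of Safe-T-Sorb. Any alternative clay should first carry plants through a whole life cycle.

Cultivars and pipe stocks may vary. Should you want to drop the sleeves later, grow roughly five columns with and five without for each cultivar, randomly placed, well watered and fertilized alike. Require clearly equal shoot mass, root depth and leaf health at maturity. Meanwhile, order tubing and Safe-T-Sorb for both the droughted and the watered columns.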